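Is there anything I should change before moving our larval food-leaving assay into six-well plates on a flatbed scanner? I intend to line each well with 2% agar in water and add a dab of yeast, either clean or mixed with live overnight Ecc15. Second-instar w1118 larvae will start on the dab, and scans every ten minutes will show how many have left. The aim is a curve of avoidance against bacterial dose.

Most people would start with water agar and raise the dose if nothing moved. However, larvae stay put on water agar even at Ecc15 doses that they rapidly flee on LB or apple agar, so a flat curve would mislead you. The cells may well need nourishment from below to produce their aversive signal. Before reading anything into larvae staying, scan contaminated yeast at OD600 40 and clean yeast in both LB-lined and water agar wells for 2.5 hours. Once the LB wells show escape from contaminated yeast alone, collect your dose series on LB.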